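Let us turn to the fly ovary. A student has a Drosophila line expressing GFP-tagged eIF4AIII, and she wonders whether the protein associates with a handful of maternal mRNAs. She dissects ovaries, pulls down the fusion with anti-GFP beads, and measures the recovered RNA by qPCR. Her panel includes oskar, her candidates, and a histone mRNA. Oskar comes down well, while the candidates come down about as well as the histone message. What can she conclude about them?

You may want to call them unbound, since histone mRNA is never spliced. But in human cells, eIF4A3 and Casc3 crosslink to intronless RNAs, histone messages included, though more weakly than to spliced ones. If her histone RNA is bound, dividing by it erases any equally modest signal.

She needs each RNA to supply its own background. So she runs the same anti-GFP beads on ovaries lacking the fusion, saves an input from both lysates, and measures every amplicon throughout, with no-RT controls. Percent input is 100 × f × 2^(Cq_input − Cq_IP), where f is input volume over IP lysate volume. Now divide the tagged recovery by the untagged recovery, one amplicon at a time. That quotient is her enrichment. The comparison with histone tells her only about preference for spliced RNA.

Could the histone message be a good negative after all? Certainly. Laboratories get mixed results, and flies may differ from human cells. She can trust it if it matches the untagged control and does not drop when the fusion is depleted.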